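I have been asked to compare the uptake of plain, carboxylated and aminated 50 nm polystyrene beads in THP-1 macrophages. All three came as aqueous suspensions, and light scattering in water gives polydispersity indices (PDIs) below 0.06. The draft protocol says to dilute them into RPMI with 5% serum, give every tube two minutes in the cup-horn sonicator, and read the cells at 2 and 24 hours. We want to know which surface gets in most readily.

I need equally well dispersed beads, and identical handling may not give me that. Sonication in serum-containing medium can aggregate aminated beads at settings that suit the other two. Clumps change the delivered dose, which I could mistake for a surface effect. With such narrow stocks, there is little to break up anyway.

I will split each dilution, vortex one half and sonicate the other, then size both immediately beside a medium blank. If only the sonicated half broadens, I will drop sonication for that bead. If both are poor, I will look into the medium, concentration and stock. Each type gets the gentlest treatment that repeatedly gives one main peak near the bead size and a PDI around 0.2 or lower. For the aminated beads, I expect that to be vortexing alone. Electron microscopy should confirm mostly single particles.

Even vortexed aminated beads can cluster over a day, so I will mix them just before dosing and remeasure all three after 24 hours at 37°C before interpreting the late readout.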